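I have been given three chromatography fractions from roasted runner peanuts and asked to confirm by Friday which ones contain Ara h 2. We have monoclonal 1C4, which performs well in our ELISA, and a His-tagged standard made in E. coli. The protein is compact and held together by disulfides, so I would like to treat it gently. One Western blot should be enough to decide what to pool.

A quick blot without reductant could make me discard good fractions. Unreduced Ara h 2 from roasted peanuts can be invisible to 1C4 while the recombinant standard still shows up, so my control would falsely reassure me. Neither the disulfides nor our ELISA is a reason to skip DTT.

I will mix three volumes of each fraction with one of 4× SDS buffer containing 300 mM DTT, heat at 95 °C for 10 minutes, and load 2 µg. Then I will pool the fractions giving bands near 16–18 kDa.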